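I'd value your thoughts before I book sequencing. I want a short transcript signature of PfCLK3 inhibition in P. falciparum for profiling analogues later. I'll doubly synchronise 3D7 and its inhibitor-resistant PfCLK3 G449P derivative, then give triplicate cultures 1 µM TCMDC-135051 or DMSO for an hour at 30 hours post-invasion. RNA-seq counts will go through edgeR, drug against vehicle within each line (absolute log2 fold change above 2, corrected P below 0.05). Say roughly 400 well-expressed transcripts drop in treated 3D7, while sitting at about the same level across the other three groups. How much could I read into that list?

My first thought is whether a micromolar dose could lower transcripts through another kinase or general stress. But the G449P parasites get the same exposure and keep those other targets, so an off-target response should appear in them too. Could the mutant just start low, or be at a different stage? The two vehicle groups agree for these transcripts, which argues against that, and an hour allows little developmental drift. You would also have more than a significance threshold being crossed in only one line, because the levels actually hold steady in the treated mutant. Drops of more than fourfold in well-expressed transcripts are comfortably measurable in triplicate.

Some may be downstream consequences of disrupted splicing, which is fine for a signature. For the short panel, I'd take a dozen or two with large, consistent drops, plus a few stable references, and profile analogues at the same stage and exposure time.

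So you could confidently read the list as an on-target response to PfCLK3 inhibition under these conditions, and I'd book the sequencing.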